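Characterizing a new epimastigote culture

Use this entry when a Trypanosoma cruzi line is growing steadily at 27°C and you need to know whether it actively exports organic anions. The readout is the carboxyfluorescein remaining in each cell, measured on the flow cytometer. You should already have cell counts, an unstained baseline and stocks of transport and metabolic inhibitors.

1. Book incubators at both 37°C and 27°C, and prepare a full set of tubes for each. Working only at growth temperature can hide transport. With probenecid, indomethacin or azide, expect very roughly a third to a half of cells to respond when warm, but few at 27°C, probably because cool controls stay bright. The 27°C set shows behavior at insect temperature.
2. Start energy depletion first, as it takes an hour. Use 40 mM azide or 1 mM iodoacetic acid in glucose-free PBS. These tubes and their controls stay in PBS because RPMI supplies glucose.
3. Prepare RPMI with vehicle or with doses bracketing 7.5 mM probenecid, 600 µM indomethacin or 200 µM MK-571. Halving the first two can conceal inhibition. Always include MK-571 for its strength and ABCC selectivity.
4. Incubate one million cells per condition with 5 µM carboxyfluorescein diacetate for 30 minutes at each temperature. Chill a sample so that greater uptake is not mistaken for blocked export.
5. Remove outside dye by centrifuging for 10 minutes at 1,000 × g. Allow 30 minutes of efflux at the assay temperature in prewarmed medium, replacing the transport inhibitor so that pumping stays blocked.
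6. Centrifuge, take up in cold PBS and read from ice to preserve the signal.
7. Place each gate at the 95th percentile of the control sharing that medium and temperature, and deduct control positives as background. Report median ratios too: treated over control for inhibition, and post-loading over post-efflux for efflux.
8. Confirm that glucose raises the efflux ratio, as independent support for energy dependence. Test viability for all 37°C treatments to exclude injury.
9. Compare the arms before settling on conditions, because this guidance derives from one strain. Warming may add nothing with thiol-conjugated dyes, and N-ethylmaleimide can work better at 27°C. Record positives as ABCC-like, since inhibitors cannot identify the transporter.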